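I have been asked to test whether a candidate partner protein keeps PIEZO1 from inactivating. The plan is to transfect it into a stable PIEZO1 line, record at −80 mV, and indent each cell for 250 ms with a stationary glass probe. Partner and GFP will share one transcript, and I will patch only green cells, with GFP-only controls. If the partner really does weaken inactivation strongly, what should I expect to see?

I needn't worry much about patching untransfected cells, because the shared transcript makes green a good marker.

What bothers me is the assumption that a motionless actuator delivers an unchanging stimulus. Anything that flows under load gradually relieves the stress on it. A sensor embedded in it can then fall silent just because there is less to sense, which limits how long even a persistently active sensor will signal.

My sensor is PIEZO1 and the flowing material is the cell. Force can drop by more than half within tens of milliseconds, and channels spared from inactivation would probably deactivate instead. So I might see modest slowing, or none, even if the hypothesis is right. I could end up discarding a real regulator.

I must not treat ordinary-looking poke decay as evidence of ordinary inactivation. The experience of other labs is mixed, so I can't predict how much will be hidden in this line and will have to measure it.

I will start both groups on cell-attached pressure clamp, whatever poking might show. With high potassium outside and the patch at −60 mV, I will step suction for 500 ms in 5 mmHg increments to about −80 mmHg, then choose three near-saturating pressures. Controls should retain roughly a fifth of their peak, and a strong effect might leave half. To separate this from patch adaptation, I will give a −60 mmHg test pulse, allow recovery, and repeat it straight after 500 ms at −20 mmHg. If the partner works as proposed, it should preserve more of that second peak than GFP alone does.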